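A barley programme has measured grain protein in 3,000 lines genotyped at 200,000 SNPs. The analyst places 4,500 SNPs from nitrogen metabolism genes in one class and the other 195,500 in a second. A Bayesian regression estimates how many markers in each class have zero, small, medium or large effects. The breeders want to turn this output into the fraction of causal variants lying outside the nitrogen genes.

Suppose K variants cause the trait, with a fraction f outside the annotation. Lines inherit chromosome segments, so each cause has correlated neighbours, and a model such as BayesRC often cannot tell which carries a small effect.

As rough bookkeeping, let each outside cause yield a fitted outside effects on average, and let each inside cause yield L through leakage. The expected outside count is

O ≈ K[af + L(1 − f)].

Taking O/K as f assumes a = 1 and L = 0. Yet at f = 0, O is still KL. When K is several thousand, KL can be a few hundred or more than half of K. One count cannot separate f from L, even if the fitted total is correct. Those magnitudes come from cattle simulations with idealised effects and cannot supply L for barley. The solution is to fix f experimentally and observe the output.

1. Build the target table of mean counts by class and component from independent chains. Convergence says nothing about L.
2. With I non-zero effects inside, calculate enrichment as (I/4,500)/(O/195,500). Positive L tends to make this conservative.
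3. Simulate protein values on the actual 3,000 lines, preserving heritability and classes, with f = 0. Refit replicates to estimate leakage. The interpretation depends chiefly on this step.
4. Repeat at increasing f, and give the breeders every value that reproduces the table. If zero qualifies, the counts cannot establish outside causes, but they do not exclude them.
5. Approximate each class's variance as 0.0001 × small count + 0.001 × medium count + 0.01 × large count, in units of genetic variance. Discount outside variance and small effects only if the simulations show substantial leakage.
6. Add inclusion probabilities within short windows, such as 50 kb. Well-supported large outside effects in weak linkage disequilibrium with the annotation are harder to explain through L.
7. Test prediction in held-out lines against a model without classes, because real enrichment may bring no gain.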